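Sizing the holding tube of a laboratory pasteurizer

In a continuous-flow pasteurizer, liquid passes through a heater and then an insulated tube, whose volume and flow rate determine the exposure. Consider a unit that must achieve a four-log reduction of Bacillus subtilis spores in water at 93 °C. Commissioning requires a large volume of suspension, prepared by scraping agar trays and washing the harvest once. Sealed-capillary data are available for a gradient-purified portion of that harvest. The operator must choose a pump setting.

Base the residence time on the once-washed suspension that will actually be pumped. Purification lowers the wet-heat resistance of a spore preparation, more so for agar-grown than for broth-grown material. A setting calculated from the existing data is therefore likely to be too fast. Agreement in core water, calcium dipicolinate and germination gives no assurance, because resistance can fall while these stay constant.

Fill capillaries with the actual feed, heat them at 93 °C for a series of times, chill them and count survivors. Plot the logarithm of the surviving fraction and locate the four-log time without extrapolating, as the curve may bend. Repeat with an independent harvest, take the longer time, and add allowances for heating lag and batch variation to obtain t.

For a tube of volume V, the maximum flow is Q = fV/t, where f is the shortest residence time divided by the mean, or 0.5 for fully developed laminar flow. Confirm the reduction by running the same feed with the tube's coldest point at 93 °C.

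The purity effect is known mainly from dense suspensions of a few strains. To gauge it in a dilute feed, include purified spores at an equal count.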